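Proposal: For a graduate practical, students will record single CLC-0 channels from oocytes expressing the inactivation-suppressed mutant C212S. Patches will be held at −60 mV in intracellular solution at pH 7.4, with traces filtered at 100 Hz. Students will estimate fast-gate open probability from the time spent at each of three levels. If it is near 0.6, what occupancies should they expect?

Review: The exercise counts on a mutation to keep a competing process out of the data. That assumption fails when appreciable activity survives, as it does in Y512A, where frequent slow closures swell the zero-current time and lower the apparent open probability.

Such a distortion requires the slow gate to be shut for a meaningful share of the recording. Your construct is C212S, which shows essentially no closures longer than 100 ms at precisely this voltage and pH. It is the appropriate background for the ordinary treatment of two independent pores.

Students should therefore find both pores closed about 16% of the time, one open about 48%, and both open about 36%. Proceed as proposed, calculating open probability as the two-pore fraction plus half the one-pore fraction.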